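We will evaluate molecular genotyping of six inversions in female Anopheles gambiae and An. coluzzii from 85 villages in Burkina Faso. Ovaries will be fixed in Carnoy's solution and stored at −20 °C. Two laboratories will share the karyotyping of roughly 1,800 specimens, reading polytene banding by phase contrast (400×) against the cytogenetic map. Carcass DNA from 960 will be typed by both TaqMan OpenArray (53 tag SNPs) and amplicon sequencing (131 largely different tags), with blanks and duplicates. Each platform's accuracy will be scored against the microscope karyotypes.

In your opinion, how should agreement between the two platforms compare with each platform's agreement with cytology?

I expect the two platforms to agree with each other better than either agrees with cytology, so the planned scoring will probably understate their accuracy.

Each platform combines tag SNPs to call an inversion, which dampens individual genotyping errors wherever several good tags are available. Cytology depends on spread quality and a reader's judgement, and the small or overlapping inversions on 2R are easy to confuse. With two laboratories dividing the slides, one could consistently misread an arrangement without anyone noticing. Blanks and DNA duplicates would not reveal this.

Could such errors be large enough to matter? They only need to rival the molecular error rate. As a rough illustration, if each platform miscalls 1% of specimens and cytology miscalls 5%, the platforms will agree about 98% of the time, but each will match cytology only about 94% of the time.

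Because the chemistries and most tags differ, identical molecular calls that contradict the microscope point towards a cytological or labelling error. They do not prove it, since both tag sets can fail where their association with an inversion is weak in a particular species or population.

Report all three pairwise agreements by inversion, species and karyotyping laboratory. Have both laboratories blindly reread the discordant specimens and a sample of concordant ones before counting any mismatch as an assay failure.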